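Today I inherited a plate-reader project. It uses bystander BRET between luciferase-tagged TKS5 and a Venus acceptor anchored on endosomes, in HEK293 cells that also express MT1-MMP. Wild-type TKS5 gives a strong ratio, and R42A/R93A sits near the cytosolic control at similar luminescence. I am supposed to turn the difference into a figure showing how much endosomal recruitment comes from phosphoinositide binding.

BRET reports proximity whatever causes it, so that subtraction would credit lipids with a protein's contribution too. R93A destroys MT1-MMP association and endosomal recruitment despite largely intact lipid binding. R42A destroys detectable lipid binding, yet association and most recruitment survive.

I will run each single mutant, holding donor, acceptor and MT1-MMP levels steady, and check each by lipid strip and MT1-MMP co-immunoprecipitation, including the isolated PX domain. If the activities separate in these cells, wild type minus R42A estimates the lipid contribution. Until then, my figure shows only that an intact PX domain is needed.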